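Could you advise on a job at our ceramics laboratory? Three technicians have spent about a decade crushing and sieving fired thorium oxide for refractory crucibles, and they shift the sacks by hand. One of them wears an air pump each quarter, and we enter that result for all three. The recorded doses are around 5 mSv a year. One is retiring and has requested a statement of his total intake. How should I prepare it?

Arrange bioassay for all three first. Shared filter results can substantially understate personal intake, so also verify your sampler's efficiency for coarse particles, sample each technician, and allow 1.7 m³/h for heavy lifting.

Where detectable, measure lung burden and thorium in several 24-hour urines. Subtract background from unexposed people, then divide by ICRP Type S predictions for 1 Bq/day over each career. Multiply by the days modelled for total intake, and investigate disagreement with your records. Evidence for the shortfall comes from mineral sands, and your oxide may dissolve differently, so compare urine and lung answers.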